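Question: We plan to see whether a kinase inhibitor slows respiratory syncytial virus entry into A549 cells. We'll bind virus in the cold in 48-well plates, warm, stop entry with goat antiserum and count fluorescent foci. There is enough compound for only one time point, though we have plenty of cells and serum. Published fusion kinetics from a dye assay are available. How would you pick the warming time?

Best answer: Everything rests on one sampling time, and your only guide to it uses another readout. Half-times often transfer poorly between methods, because each includes the effects of how the process is halted and detected. Your readout is survival of goat antiserum, which the dye assay doesn't measure. Stop too soon and the controls will be nearly empty. Stop too late and slowed virus will have caught up. Either way, a working inhibitor looks inactive.

Even the order of events is an unreliable guide. Human astrovirus 1 reaches half-maximal genome release in about 45 minutes, yet needs an hour to half-escape a monoclonal and two for serum, for reasons still unproven. Human metapneumovirus in bronchial cells is more than half escaped within ten minutes. I wouldn't assume that yours matches either.

Make your own escape curve with vehicle alone, which costs no compound. Fix the serum's dilution, exposure time and temperature, and add it after 0, 5, 10, 20, 30, 60, 120 and 240 minutes. The zero wells should be almost empty. Divide by the no-antibody counts, adding earlier points if five minutes already exceeds 0.5 and later ones if counts keep climbing. Then spend your compound at the interpolated half-escape time.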